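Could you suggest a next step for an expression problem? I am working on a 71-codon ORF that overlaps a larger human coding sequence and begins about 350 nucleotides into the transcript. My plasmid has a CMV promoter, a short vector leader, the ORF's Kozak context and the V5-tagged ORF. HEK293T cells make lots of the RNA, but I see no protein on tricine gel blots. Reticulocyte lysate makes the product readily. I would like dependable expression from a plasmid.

Most people would reach for a proteasome inhibitor, assuming that the lysate proves translation and the cells must be destroying the product. However, ribosomes in your cells may be passing over the start. The 350 nucleotides you omitted could promote initiation strongly enough to compensate for any AUGs among them. Such a gain can be obvious from plasmids, weaker from transfected mRNA and turned into a loss in lysate, so keep your lysate product only as a size marker.

1. Make one construct with the complete native leader and another with its upstream AUGs mutated, keeping the 3′ ends identical.
2. Transfect these and your existing plasmid in parallel, and assay protein and RNA. The AUG-free leader is the most promising for yield.
3. To test for skipping, tag the product of a downstream, out-of-frame AUG identically in each construct. More of that product and less microprotein, at comparable RNA levels, suggests leaky scanning.
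4. Verify your band by mutating the microprotein's start codon.

Many small ORFs need no such help, and the precedent is slim. If neither leader works, investigate turnover next.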